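A red nucleus is a warning in a root whose mCherry reporter should stay in the endoplasmic reticulum. Some of the protein remains free and travels through channels between cells, so the map of gene activity looks wider than it is.

Now consider liposomes, tiny membrane sacs, each holding a gene whose enzyme should make a nucleotide needed to copy it. Inactive genes also multiply when active ones are nearby, probably on escaped nucleotide. Both assays credit a compartment with something made elsewhere.

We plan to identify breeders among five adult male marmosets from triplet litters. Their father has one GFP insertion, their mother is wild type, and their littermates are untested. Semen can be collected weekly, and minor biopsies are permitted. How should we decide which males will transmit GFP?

Ask whether the visible trait could have been acquired from another cell. If so, apparent owners of the gene will outnumber real ones. Marmosets exchange blood stem cells before birth, which suggests this match.

| Part | Root | Liposomes | Marmoset |
|---|---|---|---|
| Maker | Expressing cell | Active sac | Possibly sibling immune cells |
| Traveller | mCherry | Probably nucleotide | Possibly GFP |
| Wrongly credited | Adjacent cell | Inactive gene | Non-carrier's sperm |

The match does not prove a route, and we cannot tighten a membrane here as we could in liposomes. We must look for the gene itself.

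A non-carrier with a transgenic littermate can give roughly one-third fluorescent sperm under careful gating, yet have PCR-negative sperm DNA. How often this happens is unknown. Blood and untreated skin also mislead, since both contain sibling cells.

Culture skin fibroblasts, freeze and thaw them, and reculture for five days or more. Run transgene and host-gene PCR on these and on sperm. Accept males with the transgene in both, and only then predict transmission to half their offspring.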